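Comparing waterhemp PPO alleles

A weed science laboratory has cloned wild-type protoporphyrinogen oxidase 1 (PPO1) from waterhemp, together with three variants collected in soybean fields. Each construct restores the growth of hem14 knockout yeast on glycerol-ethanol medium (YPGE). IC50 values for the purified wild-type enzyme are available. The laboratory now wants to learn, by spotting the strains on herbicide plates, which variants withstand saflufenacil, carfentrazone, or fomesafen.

Give each herbicide its own pH and dose, chosen to nearly stop wild type. A single medium dosed near the enzyme IC50 may let everything grow, because plates can require 200–600 times that concentration and pH moves herbicides in opposite directions. Acid strengthens saflufenacil but weakens carfentrazone.

1. Prepare YPGE at pH 3 and pH 6, acidifying after autoclaving and cooling to protect the agar.
2. Spot wild type on twofold dose series at both pH values. Expect suitable conditions near 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone. Check for precipitate.
3. Include herbicide-free plates with matching pH and DMSO. Complemented strains must grow there, and the empty-vector strain must not.
4. Under the chosen conditions, score about four biological replicates of each allele against those controls.

Fomesafen, although potent against the enzyme, may leave wild type growing at either pH. Variant growth then says nothing about resistance, and enzyme or plant assays are needed. These starting values rest on limited qualitative evidence, so always perform the titration.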